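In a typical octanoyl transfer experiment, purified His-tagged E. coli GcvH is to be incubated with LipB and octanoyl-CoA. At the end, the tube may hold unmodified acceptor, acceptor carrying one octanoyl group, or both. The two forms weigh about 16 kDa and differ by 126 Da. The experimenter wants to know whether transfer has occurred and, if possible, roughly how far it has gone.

Octanoylated His-tagged GcvH travels visibly farther than apo-GcvH on 12% SDS-PAGE. This cannot be deduced from mass, which predicts an imperceptible slowing, so the argument must begin from the protein's actual mobility.

Every acceptor molecule is either unmodified or singly octanoylated. A partly converted sample therefore gives two GcvH bands, with starting material above and product below. Cleavage does not account for the lower one, because the product has the full mass plus 126 Da.

Each molecule converted leaves the upper band and joins the lower. If their intensities are U and L, then U + L represents all the acceptor, and L / (U + L) estimates the fraction modified. Staining need not be strictly proportional to amount, so calibrate that ratio against known mixtures before quoting a number.

Finally, apo-GcvH fixes the upper position, and a reaction without LipB shows whether a new band depends on the enzyme. Quench the reaction in SDS loading buffer, run it beside those two samples, and take the lower, enzyme-dependent GcvH band as product.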